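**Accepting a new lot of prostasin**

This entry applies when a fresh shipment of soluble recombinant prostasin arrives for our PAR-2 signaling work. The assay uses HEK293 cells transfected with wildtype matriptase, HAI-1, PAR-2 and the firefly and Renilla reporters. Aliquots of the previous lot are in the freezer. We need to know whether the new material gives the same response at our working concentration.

Add the soluble protein directly to the medium as usual. False negatives that call for coexpressed, anchored prostasin arise with zymogen-locked matriptase, and our assay uses wildtype.

1. Serum-starve one batch of transfected cells overnight, because serum raises reporter background.
2. Apply matching dilutions of both lots for equal times, so that only the lot differs.
3. Include buffer-only and no-matriptase wells to confirm that the response needs both proteases.
4. Compare the firefly/Renilla curves, since the ratio corrects for transfection differences. Accept the lot if they agree within normal assay variation.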